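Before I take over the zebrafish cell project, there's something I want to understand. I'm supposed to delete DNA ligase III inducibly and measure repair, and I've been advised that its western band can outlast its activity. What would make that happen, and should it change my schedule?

The cause is unsettled. What happens in chicken cells is that extract ligation collapses two to three days after conditional deletion while the band persists, with apoptosis following around day 4. Results differ between labs, and for fish cells I can assume neither mismatch nor agreement.

I'll therefore blot and assay plasmid joining in the same extracts, starting with days 0, 2 and 3, including diluted starting extract and a ligase add-back. I'll schedule repair for the earliest point when joining is lost but restorable and apoptosis hasn't risen.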